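An inhibitor's apparent effect includes whatever else it changes that feeds the measurement. Today's reading gave me two examples.

Aminooxyacetate is meant to stop bacteria making hydrogen sulfide, yet cultures can release more. It probably also inhibits related enzymes that consume the gas, while other producers carry on working.

Repeated iodide treatment, intended to clear peroxide from flower buds, also raises the petals' superoxide signal. The mechanism is unknown, so only the pattern carries over: altered cell shapes can't be assigned to peroxide alone.

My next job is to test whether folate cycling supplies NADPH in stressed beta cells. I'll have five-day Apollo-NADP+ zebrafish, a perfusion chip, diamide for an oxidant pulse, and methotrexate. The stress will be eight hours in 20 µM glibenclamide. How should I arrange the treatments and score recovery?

My readout is also a balance, so a drug touching both sides could cancel itself. Folate cycling removes NADP+ by reducing it, and NAD kinase makes it. Prolonged methotrexate may inhibit the kinase too, stopping the pool from growing under stress. That explanation is unproven, but dosing throughout does erase the deficit, and I'd wrongly call folate dispensable.

So I'll stress for the full eight hours and add 50 µM methotrexate or vehicle for just the last, with twelve fish each and an eight-hour co-treatment arm alongside. After five minutes in 10 mM diamide and ten of washout, I'll compare anisotropy with baseline. I expect the late dose to lower the plateau without measurably changing half-time.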